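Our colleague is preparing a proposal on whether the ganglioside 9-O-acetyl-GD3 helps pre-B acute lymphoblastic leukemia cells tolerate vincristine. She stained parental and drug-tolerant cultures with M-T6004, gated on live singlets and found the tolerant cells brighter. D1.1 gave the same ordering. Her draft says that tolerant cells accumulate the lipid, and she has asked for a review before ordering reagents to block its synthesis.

The proposal assumes that the extra fluorescence comes from lipid, which staining cannot establish. Both clones detect numerous proteins in pre-B leukemia lysates, including a band near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Their agreement therefore does not identify the carrier. Enough protein-bound 9-O-acetyl sialic acid survives SDS-PAGE and transfer for her to investigate by blotting, as follows.

1. Lyse both cultures in 1% Triton X-100 at pH 7.4. Probe neighboring strips with each clone, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid.

2. Capture O-acetylated material on Cancer antennarius lectin with 50 mM calcium chloride, and elute with 200 mM citrate. Blot input, flow-through and eluate. Many reactive proteins and much nucleolin will stay unbound, so not every band can be called O-acetylated.

3. Treat the eluate with sialidase. The 100 kDa band should vanish as nucleolin moves to about 75 kDa. A reactive doublet remaining there could mean resistant sialic acids or binding independent of them. The Clostridium perfringens enzyme favors α2,3 linkages and may be hindered by O-acetylation.

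4. Immunoprecipitate nucleolin and blot with each clone. This binding is established for M-T6004 but only inferred for D1.1. Identify unknown bands by mass spectrometry.

5. Incubate replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. Losing probe signal only with active enzyme demonstrates O-acetylation. Test the antibodies separately, since their need for that group on proteins is unproven.

The expected pattern rests on limited material, so her bands may differ.

Most importantly for the order, she should compare lipid extracts from equal cell numbers by thin-layer immuno-overlay or mass spectrometry, with no alkaline treatment. If the ganglioside rises, blocking its synthesis is a reasonable next experiment. If it does not, the proposal should consider glycoproteins or altered surface exposure.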